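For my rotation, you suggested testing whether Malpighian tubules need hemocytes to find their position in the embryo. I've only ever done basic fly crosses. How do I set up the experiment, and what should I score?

Kill the hemocytes genetically and compare tubule positions in fixed embryos, which takes just one cross. Put about 50 UAS-reaper virgins with 20 srpHemo-GAL4 males carrying a hemocyte reporter in a cage on yeasted apple juice agar. Cross each parent stock to w1118 for controls. Use homozygous stocks or fluorescent balancers so you can tell the genotypes apart.

Give the cages two days to settle, then collect for four hours and age for eleven at 25°C to get mostly stages 15 and 16. Dechorionate in 50% bleach for three minutes, fix for 20 minutes in equal volumes of 4% formaldehyde and heptane, then replace the fixative with methanol and shake off the vitelline membranes. Stain for Cut (antibody 2B10) to see tubules, and for your reporter. Practice on wild types first.

Score the anterior pair, which normally loops forward with a kink leading. Record which segment the kink reaches and whether each tubule stalls or turns backward, blind, in about 30 embryos per genotype. Stage by gut shape, because hemocyte loss reduces nerve cord condensation. Expect anterior misrouting, as hemocytes supply collagen IV that helps tubules respond to guidance cues.

Count surviving hemocytes before trusting a normal result. If many remain, try 29°C or reaper plus hid, or switch to srpAS mutants, which lack embryonic hemocytes. Don't substitute a migration block with dominant-negative Rac, since the trapped cells pile up collagen in the head and the gut can herniate, which might itself shift the tubules.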